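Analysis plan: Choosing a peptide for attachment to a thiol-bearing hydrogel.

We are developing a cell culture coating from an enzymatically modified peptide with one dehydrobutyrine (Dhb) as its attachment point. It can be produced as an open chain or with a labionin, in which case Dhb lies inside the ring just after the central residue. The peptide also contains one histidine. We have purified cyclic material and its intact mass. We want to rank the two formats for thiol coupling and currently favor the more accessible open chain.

Accessibility alone may give the wrong ranking. Linear Dhb is a poor Michael acceptor, whereas labionin formation can activate an adjacent Dhb despite the quaternary carbon, probably by distorting it toward the product's geometry. Assuming shielding could underestimate conversion more than tenfold. We will therefore compare both formats directly.

1. We will make the linear form by replacing the ring-forming serines and cysteine with alanine, and confirm that its threonine is dehydrated. We will not mutate threonine as a control, since that can redirect cyclization to lanthionine.
2. We will verify ring closure by the absence of an iodoacetamide adduct (+57.02 Da) and suppressed internal fragmentation. Hydrolysis, derivatization and LC-MS will distinguish labionin from isobaric lanthionine plus dehydroalanine.
3. We will replace histidine with alanine in both forms, because some synthetases add it to Dhb without changing the mass. Activation that persists will also be independent of histidine.
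4. We will expose each peptide, at about 10 µM, to 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, recording the +78.01 Da adduct at one and five hours. Mild conditions are essential, since forcing the reaction could hide the difference.
5. Assuming similar ionization, we will calculate f = adduct/(adduct + unreacted) and check that k = −ln(1 − f)/t agrees at both times.

If Dhb is activated, we expect about a third of the cyclic form to react in an hour and most by five, with little change in the open chain. One accumulating adduct on verified material will not count as failed cyclization, nor will an unlabeled chain count as lacking Dhb.

These expectations rest on a single scaffold, so our measured rates will decide the format. We will then test coupling to the gel itself, without assuming that weaker nucleophiles would also work.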